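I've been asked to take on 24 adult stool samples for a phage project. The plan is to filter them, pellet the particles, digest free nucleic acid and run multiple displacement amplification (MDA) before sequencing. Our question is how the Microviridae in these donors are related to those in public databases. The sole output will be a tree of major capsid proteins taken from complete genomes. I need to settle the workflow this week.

I expect that Microviridae may take most of the reads. In enriched stool they can reach about nine-tenths after MDA, and after sequence-independent single-primer amplification (SISPA) as well, although that comparison rests on a handful of donors and doesn't come out alike in every lab. If I had to say how abundant they were, I'd check our extracts by qPCR before and after amplification.

But the output is a tree. Each genome contributes one capsid sequence, whether it drew a huge share of the reads or just enough to assemble. Read share enters nowhere, and phi29 polymerase's preference for small ssDNA circles sends more reads to the genomes I want. MDA also tends to give longer contigs and more complete circular genomes than SISPA does.

So the qPCR couldn't change anything I do. I'll run MDA as planned alongside a blank, assemble each sample, keep the well-supported complete genomes, align their capsid proteins with the references and build the tree.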